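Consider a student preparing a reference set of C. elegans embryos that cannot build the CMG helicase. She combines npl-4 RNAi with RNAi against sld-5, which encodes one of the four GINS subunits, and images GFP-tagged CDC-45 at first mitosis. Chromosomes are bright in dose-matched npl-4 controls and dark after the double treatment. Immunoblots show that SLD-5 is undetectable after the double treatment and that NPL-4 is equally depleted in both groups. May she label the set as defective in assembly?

Images of this kind arise because NPL-4 is needed to remove CMG from chromatin when replication ends. Without it, helicases built in S phase remain bound into mitosis, where a tagged subunit lights up the condensed chromosomes.

A dark result is ambiguous when the depleted protein might act after CMG has formed, since losing an activator can also remove the mitotic signal. For such a protein, one must film the chromosomes just after meiosis II and ask whether GINS is absent or persists while decondensation is delayed.

Here, however, the missing protein is part of the helicase itself. CMG consists of CDC-45, MCM-2-7 and GINS, so an embryo without SLD-5 has no way to build a complete complex that then awaits activation. The ordinary reading is correct, and earlier filming is unnecessary.

The student should measure background-corrected CDC-45 intensity on the mitotic chromosomes, express it relative to the npl-4 controls imaged with the same settings, and file the immunoblots with the images. She may label the set as defective in assembly.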